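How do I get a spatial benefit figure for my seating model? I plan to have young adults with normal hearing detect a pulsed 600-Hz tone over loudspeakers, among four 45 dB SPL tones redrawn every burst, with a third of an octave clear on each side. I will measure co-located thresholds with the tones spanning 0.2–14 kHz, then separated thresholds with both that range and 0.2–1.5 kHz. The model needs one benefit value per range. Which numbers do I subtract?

Add a co-located condition for 0.2–1.5 kHz, interleaved with the others in the same listeners. Narrowing such a masker around the signal raises thresholds by about 20 dB on average, although tone density predicts only 4 dB. The cause is unknown, and listeners, practice and density could contribute. Borrowing your broadband baseline could therefore hide much of the narrow masker's spatial benefit. Leave room for that rise when starting staircases, possibly more with co-located sources. Then give your model co-located minus separated threshold, calculated within each range.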